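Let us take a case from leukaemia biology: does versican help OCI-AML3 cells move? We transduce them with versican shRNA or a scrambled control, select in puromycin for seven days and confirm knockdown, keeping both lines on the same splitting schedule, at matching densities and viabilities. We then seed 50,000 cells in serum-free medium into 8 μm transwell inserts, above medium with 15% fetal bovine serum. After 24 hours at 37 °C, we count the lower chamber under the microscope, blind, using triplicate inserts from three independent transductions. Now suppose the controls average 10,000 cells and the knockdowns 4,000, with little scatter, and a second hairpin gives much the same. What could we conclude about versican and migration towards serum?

Let's start with what the usual transwell assay assumes. It is commonly run with adherent cells, which crawl through and stay on the underside for staining. OCI-AML3 cells grow in suspension and drop off, so counting the lower chamber is the right adaptation. Could they simply fall through? They are roughly 12–15 μm across, so an 8 μm pore requires deformation. Passive leakage would have to supply thousands of cells, and differ sharply between the lines, to explain our gap. That is unlikely.

We also assume that cells counted equal cells that crossed, although these cells can divide in the serum below. Turning equal arrivals into a 2.5-fold difference would take about 1.3 extra doublings within 24 hours, more than the controls are likely to manage in total. Substantial selective death is also unlikely given matched growth and viability, even allowing for a day's exposure to low serum.

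Finally, the serum gradient fades during the incubation, and serum can stimulate random movement as well as attract cells. Both lines experience this equally, so the comparison holds, although we cannot separate speed from steering.

We can conclude that versican supports OCI-AML3 migration towards serum in this assay. Knockdown reduces lower-chamber recovery from 20% to 8% of input, a 60% fall, and the second hairpin makes an off-target explanation unlikely. We would need a comparison with equal serum on both sides only to claim a specific defect in directional sensing.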